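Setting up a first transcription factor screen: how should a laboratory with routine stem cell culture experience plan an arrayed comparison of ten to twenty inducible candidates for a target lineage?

I would put each candidate into the same all-in-one, doxycycline-inducible piggyBac vector and make one stable pool per factor in a single well-behaved line. Choose candidates from developmental genetics and expression atlases, checking isoforms. Include a GFP-only control and a known driver, such as NGN2, to prove the system works.

Transfect in 12-well plates at about 4:1 transposon to transposase by mass. Start selection after 48 hours, typically with 0.5 to 1 µg/mL puromycin according to your kill curve, and freeze the pools early. Lentivirus is a good alternative if transfection is poor, though it silences more readily.

Seed 96-well plates at roughly 20,000 cells/cm² with ROCK inhibitor overnight. Compare 0, 0.1 and 1 µg/mL dox in triplicate. The base medium alone can mask hits, so compare plain DMEM/F12, mTeSR and your lineage's usual base, holding added growth factors constant. At the top dose in each medium, also replate a duplicate set on day 2 at about 18,000 cells/cm² with ROCK inhibitor and dox. Replating can greatly improve endothelial conversion by SOX17, though other factors may do better left dense. Feed daily and fill the edge wells with PBS.

Confirm induction at 48 hours, then score two lineage markers, OCT4 and cell number around days 4 and 8. Validate the antibodies on real target cells beforehand. Rank or reject factors only after comparing them across media, with and without replating.

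Repeat the best three or four in a second line, test them in pairs and add a functional assay. If nothing works alone, induce after germ layer patterning, or combine the strongest candidates and omit one at a time. Allow about three months.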